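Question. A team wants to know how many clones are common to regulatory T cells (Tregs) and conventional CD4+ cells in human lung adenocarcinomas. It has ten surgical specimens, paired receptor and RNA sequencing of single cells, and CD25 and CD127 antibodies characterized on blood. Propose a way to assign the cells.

Model answer. These markers would be defining cell types in unfamiliar, diseased tissue, where other cells may acquire them. In retina cultured after a loss of blood supply, for example, migrating glia bearing a neuronal marker can be measured as regrowing axons. Likewise, Treg-like cells bearing CD127 would be scored as conventional, exaggerating the overlap.

In breast tumors, CD25+CD127+ cells can resemble activated Tregs and account for much clone sharing. In lung this is only a suspicion. Index-sort the cells, distinguishing CD25-negative, CD25+CD127-low and double-positive groups. FOXP3, CCR8, LAYN and CTLA4 in the last would support Treg-like identity, whereas CD40LG, TCF7 and ANXA1 without them would favor conventional identity. Report each pair's overlap separately for every patient.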